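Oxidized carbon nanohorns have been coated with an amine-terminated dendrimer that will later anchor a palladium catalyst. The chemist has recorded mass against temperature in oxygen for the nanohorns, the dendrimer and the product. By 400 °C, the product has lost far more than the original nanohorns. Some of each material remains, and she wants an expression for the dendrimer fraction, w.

Ordinarily one assigns the extra loss to dendrimer, but that fails if coating makes the carbon burn sooner, as polyamines apparently do with nanotubes. In fractional losses,

L_product = wL_dendrimer + (1 − w)(L_horns + x),

where x represents additional carbon burned. Neither control measures x, leaving two unknowns.

Nitrogen content has no such term:

N_product = wN_dendrimer + (1 − w)N_horns.

Hence w = (N_product − N_horns)/(N_dendrimer − N_horns).

Wash the product, dry all three materials and measure their nitrogen by CHN analysis. Nanohorns may behave differently from nanotubes, so substitute w into the first equation to see whether x matters.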